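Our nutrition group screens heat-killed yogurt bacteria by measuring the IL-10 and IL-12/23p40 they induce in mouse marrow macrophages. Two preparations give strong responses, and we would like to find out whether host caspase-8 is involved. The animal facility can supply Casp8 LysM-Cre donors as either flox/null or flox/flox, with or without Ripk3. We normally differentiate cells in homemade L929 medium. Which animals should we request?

Request flox/flox LysM-Cre mice with normal Ripk3, plus Cre-negative littermates, and switch to 100 ng/mL recombinant M-CSF. Deficient macrophages can develop this way without protection from necroptosis, whereas removing Ripk3 could mask your cytokine differences. Flox/null marrow in your homemade medium risks producing only undeleted cells. The working theory is that its lone functional copy disappears while precursors still depend on it, so only those that Cre missed survive. That remains unproven, and other groups' outcomes vary. Before screening, check a trial culture for yield, and for deletion by PCR and western blot.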